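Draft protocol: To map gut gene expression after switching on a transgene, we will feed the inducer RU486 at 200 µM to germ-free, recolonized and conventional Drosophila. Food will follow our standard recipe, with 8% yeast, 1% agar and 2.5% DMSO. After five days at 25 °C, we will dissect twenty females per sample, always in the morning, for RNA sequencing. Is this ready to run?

Comments: The delivery recipe comes from normally raised animals, but some recipients will have had a very artificial upbringing. That often lowers what an organism can endure. Wheat that resists bunt fungus in the field, for instance, can succumb after long chilling and greenhouse growth, probably because the cold undermines its resistance.

Here the altered upbringing is germ-free rearing, and the challenge is the inducer's carrier. Although survival isn't your readout, you could end up short of flies, or sequencing stressed survivors and calling their profile a microbial effect on the transgene response.

DMSO at 2.5% can be lethal on its own to germ-free adults, even where conventional flies tolerate it. The reason is unknown. An extra solvent-free sample would not undo the selection of survivors, so revise before starting.

1. Reduce DMSO to 0.25% in all groups, including conventional flies.
2. Make an 80 mM inducer stock, confirm that it dissolves before filter sterilizing, and add 250 µL per 100 mL of food.
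3. Pilot vehicle and solvent-free food for five days in females of every microbial condition. Don't assume that recolonization protects.
4. If survival falls on vehicle, lower it and repeat. Keep both controls for each condition in the final experiment.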